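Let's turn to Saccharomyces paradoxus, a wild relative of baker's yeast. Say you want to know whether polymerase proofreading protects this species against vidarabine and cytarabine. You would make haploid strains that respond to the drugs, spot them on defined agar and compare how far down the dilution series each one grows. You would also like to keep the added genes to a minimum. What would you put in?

Many of you will start with a transporter, because that is how we get yeast to take up BrdU. But ask what the cell is missing. In Saccharomyces cerevisiae W303, on defined medium without thiamine, human adenosine kinase and human deoxycytidine kinase are enough to confer sensitivity to these two drugs. The yeast lets them in by itself, and what it lacks is the kinase activity to switch them on. Copy the BrdU design there and you have spent a gene you could have saved.

So in this close relative, integrate those two kinases first, and use thiamine-free medium. Because we have changed species, your dose-finding plates will also tell you whether the design carries over. Take the unmodified strain, the kinase strain and its Pol δ proofreading mutant. Spot threefold dilutions on DMSO and on roughly 10 to 400 micromolar of each drug, and give them five days.

If no plate distinguishes mutant from parent, check that both kinases are made, then try the transporter hENT1 and spot again. If a plate does, keep your two-gene strain and work at that dose.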